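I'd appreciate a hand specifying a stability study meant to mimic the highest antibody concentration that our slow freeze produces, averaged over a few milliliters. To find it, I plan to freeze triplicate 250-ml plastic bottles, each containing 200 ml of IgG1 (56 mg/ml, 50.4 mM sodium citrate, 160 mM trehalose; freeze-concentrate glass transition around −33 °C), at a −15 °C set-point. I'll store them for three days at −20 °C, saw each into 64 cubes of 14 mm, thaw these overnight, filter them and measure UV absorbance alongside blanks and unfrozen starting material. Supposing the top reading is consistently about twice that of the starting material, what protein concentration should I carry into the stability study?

Carry about 112 mg/ml into the study, which is twice your starting 56 mg/ml, or use the measured mean of the three bottle maxima once you have it.

Your sampling matches the quantity you want. A 14 mm cube holds about 2.7 ml, so each reading is already an average over a few milliliters. Slow freezing pushes solutes ahead of the ice into the last region to solidify, and a twofold enrichment there is quite plausible. The liquid between the ice crystals is much more concentrated, but that is a microscopic value, outside the scale you have chosen to mimic.

The step I would think about is the hold at −20 °C, because it is roughly 13 °C above the glass transition and the freeze concentrate is still technically liquid. For that to change your number, antibody would have to move a good fraction of a cube's width in three days. At that temperature the concentrate is an extremely viscous syrup of protein, trehalose and citrate, confined in narrow channels between ice crystals. Diffusion would carry an IgG only a small fraction of a millimeter, as a rough estimate, and drainage should also be slight compared with 14 mm. The map will therefore reflect the freeze itself. Thawing the cubes separately preserves each one's average, provided you mix before sampling, and the blanks and unfrozen material give you a sound basis for the ratio.

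When you prepare the study material, remember that the excipients concentrate along with the antibody. Scaling them by the same factor gives approximately 100 mM sodium citrate and 320 mM trehalose, a reasonable match for the thawed top cube. Formulate the IgG1 at about 112 mg/ml in that buffer, and run the original 56 mg/ml formulation alongside it as your reference.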